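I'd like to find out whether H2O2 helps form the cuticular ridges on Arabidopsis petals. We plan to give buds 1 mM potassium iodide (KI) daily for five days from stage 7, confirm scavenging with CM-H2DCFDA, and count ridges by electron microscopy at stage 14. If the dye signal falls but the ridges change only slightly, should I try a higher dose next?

Before raising it, notice that you are reading everything one treatment does as the loss of one molecule. When that molecule is coupled to another, removing the first can move the second, and the outcome contains both effects. Vascular pharmacologists meet this with capsaicin. They use it to silence sensory nerves, but it also suppresses nitric oxide from the vessel lining, so the nerves get too much credit for dilation.

Your second molecule is superoxide. If it moves and pushes the ridges the same way as peroxide loss, you will overrate H2O2. If it pushes the other way, a weak phenotype could conceal a real role. More KI wouldn't separate these.

Repeated KI can raise the superoxide signal in mature petals, shifting the balance of oxidants. The reason is unknown and labs' results differ, so check at your present dose. Stain sibling stage 14 petals for 30 minutes with either 40 µM dihydroethidium or 10 µM CM-H2DCFDA. Set the dihydroethidium gain on the KI petals, which may well be brighter, and divide each background-subtracted signal by its mock value. If superoxide rises as peroxide falls, report both, and don't assign the ridge change to H2O2 loss alone.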